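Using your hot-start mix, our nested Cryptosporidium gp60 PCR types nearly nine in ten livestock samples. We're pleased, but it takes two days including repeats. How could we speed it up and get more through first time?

Nearly nine in ten is good for gp60, so the easiest saving is in scheduling. Run both rounds and the gel on one day, preparing both mixes together and refrigerating the second in your clean area. Check that activation and extension times match our instructions, since published programmes may be longer than needed.

To reduce repeats, run troublesome sample types neat and diluted 1:5 from the outset, with about 400 ng/µl nonacetylated BSA in the primary reaction. Success only after dilution indicates inhibition. If you have screening Cq values, give weak positives duplicate reactions, while strong calf samples may need only the inner PCR.

Try any shortcut on a dozen previously typed extracts first. Check persistent failures by 18S sequencing, because standard gp60 primers generally miss C. bovis, C. ryanae and C. andersoni.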